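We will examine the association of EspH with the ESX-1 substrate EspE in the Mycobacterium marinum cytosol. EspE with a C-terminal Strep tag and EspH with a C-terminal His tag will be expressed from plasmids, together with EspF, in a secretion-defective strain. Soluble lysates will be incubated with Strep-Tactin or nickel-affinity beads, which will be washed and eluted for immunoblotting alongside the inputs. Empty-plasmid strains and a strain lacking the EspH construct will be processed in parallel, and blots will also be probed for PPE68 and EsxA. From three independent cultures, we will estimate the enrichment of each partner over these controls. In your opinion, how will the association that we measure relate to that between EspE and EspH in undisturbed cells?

I would first consider whether the tags change the interaction. To mislead you, one would have to cover the binding surface, destabilise its protein or create a new contact. Both tags are short, and placing the Strep tag at the C terminus keeps it away from EspE's predicted N-terminal helical domain. A disruptive tag would also tend to lose an interaction, and is unlikely to create a selective one that appears with both resins. Your inputs will show whether the proteins are intact and soluble, so I would pursue this only if the pull-downs were negative.

Nonspecific recovery is another possibility, since mycobacterial lysates contain biotinylated and histidine-rich proteins that bind these resins, and overexpressed EspE could be sticky. But you are detecting particular partners by immunoblot, the strain lacking EspH-His tests whether EspE sticks to nickel beads, and PPE68 and EsxA test for general carryover. Compare eluates relative to their inputs, because EspH may stabilise EspE and so raise the amount available.

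The remaining issue is the amount of complex. Plasmid expression and blocked secretion enlarge the cytosolic pool, whereas dilution and washing let complexes dissociate. These effects could change recovery considerably, but they are unlikely to invent a specific partnership. Both proteins already share the cytosol, so lysis does not bring together normally separated partners, and co-expressing EspF supplies EspE's presumed natural companion.

I expect your measurement to be a sound qualitative reflection of the association in undisturbed cells, with each partner enriched in the other's eluate and little PPE68 or EsxA. That would support a specific cytosolic complex, consistent with EspH chaperoning EspE before export, and I would proceed as planned. The fold enrichment will not give the fraction bound in wild-type cells, where the association is probably more transient, and the complex may also include EspF.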